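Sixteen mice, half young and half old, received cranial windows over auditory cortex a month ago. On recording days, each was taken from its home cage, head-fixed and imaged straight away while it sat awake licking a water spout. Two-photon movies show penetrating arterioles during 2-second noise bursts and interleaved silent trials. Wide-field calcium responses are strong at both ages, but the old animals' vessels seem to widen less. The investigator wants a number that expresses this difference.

Begin with how a diameter trace arises. Sound activates neurons, local signals relax arteriolar smooth muscle, and the vessel widens. On trial i, the measured diameter is Dᵢ(t) = B × [1 + r(t)] + eᵢ(t), where B is resting diameter, r is the fractional response, and e is spontaneous fluctuation plus measurement error.

A sedative can alter r. Chlorprothixene can push it almost to zero while wide-field calcium looks normal, which is why mice that must be anaesthetised are better imaged under about 1% isoflurane alone. That evidence is limited and varies among labs, so it needs checking against silent trials wherever it is used. These mice, however, were awake and a month past surgery. No sedative was acting, and the ordinary calculation applies.

1. Align trials to sound onset and average them for each vessel. Fluctuations unrelated to the sound tend to cancel, leaving approximately B × [1 + r(t)].
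2. Average the period before the sound. Because r is zero there, this estimates B.
3. Find the peak diameter P within a window that covers the response at both ages. This gives P ≈ B × (1 + peak r).
4. Rearrange to obtain percent dilation, which is 100 × (P − B) / B.
5. Process the silent trials identically. Picking a maximum yields a small positive value even from noise, so confirm that the young animals' sound responses clearly exceed it.
6. Match vessels for size and depth, since these can affect the response, and note baseline diameter, onset time and peak time.
7. Average vessels within each mouse, because they share one animal. Subtract the young group's mean from the old group's mean and give a confidence interval.

If that interval lies below zero, report reduced sound-evoked dilation in the old mice. The recordings can be used as they stand.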